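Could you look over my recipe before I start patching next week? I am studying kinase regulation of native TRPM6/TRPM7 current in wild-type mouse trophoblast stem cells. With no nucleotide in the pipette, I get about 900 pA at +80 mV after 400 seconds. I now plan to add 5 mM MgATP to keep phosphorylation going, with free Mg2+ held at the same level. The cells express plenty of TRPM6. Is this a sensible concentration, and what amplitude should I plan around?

Recalculate your amplitude first, using I = 900 pA / (1 + ([MgATP]/3.2)^1.8), with MgATP in mM. At 5 mM, expect only about 280 pA, even with free Mg2+ matched. Overexpressed heteromers reportedly resist MgATP, but native TRPM6 merely moves the IC50 from about 1.5 to 3.2 mM.

I would start at 1–2 mM, which should leave roughly 800–630 pA. Include a positive control for your kinase, since this curve cannot tell you its needs. These are calculated estimates, so alternate the new solution with your nucleotide-free one to check them.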